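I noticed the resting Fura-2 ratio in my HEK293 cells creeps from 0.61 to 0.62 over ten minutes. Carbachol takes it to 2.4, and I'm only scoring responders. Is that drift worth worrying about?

No, that drift is negligible. A change of 0.01 is about 0.6% of your carbachol response, and a baseline that moves so little in ten minutes is a good one. Slight bleaching or dye leakage can easily account for it.

Take each cell's baseline from the 30 to 60 seconds just before carbachol, and use a fixed responder threshold well above the noise, such as a ratio increase of 0.1 to 0.2. The drift won't affect your scoring, so carry on without correcting for it.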